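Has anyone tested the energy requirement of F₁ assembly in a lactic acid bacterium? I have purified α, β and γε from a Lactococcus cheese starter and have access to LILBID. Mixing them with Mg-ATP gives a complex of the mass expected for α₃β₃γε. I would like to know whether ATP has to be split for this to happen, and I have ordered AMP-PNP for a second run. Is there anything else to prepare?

The standard test is to swap ATP for AMP-PNP and blame any failure on the lack of hydrolysis. Its flaw is that the swap also changes what sits in the binding site. Entry of the third αβ pair appears particularly sensitive to this, so AMP-PNP can stop at α₂β₂γε in an enzyme that needs no hydrolysis at all. Above all, order ADP and ATPγS as well.

First, run five reactions together: ATP, ADP, ATPγS, AMP-PNP and a blank without nucleotide. Use a 3:3:1 ratio of α to β to γε, with nucleotide and MgCl₂ both at 2 mM, and allow an hour at 4 °C.

Second, predict every rung from your tagged constructs with M(n) = M(γε) + n[M(α) + M(β)], for n from one to three. Rungs lie about 110 kDa apart. Mark charges one through five, both with and without the loosely held ε.

Third, desorb gently from ammonium acetate that still contains magnesium and nucleotide. Diluting them away gives prettier peaks at the cost of your complexes.

Fourth, find the highest rung in each condition. Seeing αβ dimers says nothing about closure, and an absent third rung counts only when ATP produces it at identical settings. Full rings with ADP show that ATP cleavage is dispensable, whatever AMP-PNP does. ATPγS provides supporting evidence, although it can be hydrolysed slowly.

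Fifth, look for missing species on a sizing column, because weak complexes can survive there while vanishing from spectra. You can also add δ, which seems to recognise only complete rings.

Finally, compare ATPase activity with that of F₁ made in cells. The right mass can accompany activity that is lower by two orders of magnitude or more.

Experience varies from lab to lab, so check rather than assume that Lactococcus behaves this way. Even a clear stop at two pairs could reflect either blocked closure or a fragile ring.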